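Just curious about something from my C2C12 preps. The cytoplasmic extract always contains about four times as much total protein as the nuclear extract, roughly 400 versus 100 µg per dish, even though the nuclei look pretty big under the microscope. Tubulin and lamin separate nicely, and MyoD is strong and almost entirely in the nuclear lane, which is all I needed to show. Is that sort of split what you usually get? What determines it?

Yes, about 4:1 is a normal split for cultured cells like C2C12. With clean markers and nuclear MyoD, there's nothing to change.

Nuclei look large from above, but the thin, spread-out cytoplasm is easy to underestimate. It holds most of the cell's volume and is packed with enzymes, ribosomes and cytoskeletal proteins. Extraction also matters: some soluble nuclear protein leaks out during lysis, and salt extraction leaves most histones in the final pellet. The ratio therefore shifts with the buffers, and often rises as myoblasts become myotubes.

For your figure, just state how you loaded the lanes. Equal protein represents four times as many cells in the nuclear lane, so use equal cell equivalents if you ever want the percentage of MyoD that is nuclear.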